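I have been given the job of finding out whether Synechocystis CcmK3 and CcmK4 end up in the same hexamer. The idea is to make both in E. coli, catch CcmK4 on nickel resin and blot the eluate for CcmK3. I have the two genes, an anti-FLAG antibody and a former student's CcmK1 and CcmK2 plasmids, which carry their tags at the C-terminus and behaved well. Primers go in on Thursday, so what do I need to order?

I should put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Copying the old plasmids would underreport association, because C-terminally tagged CcmK4 appears to be proteolysed, and tagging this pair at the same end weakens the partner band. I also need His-CcmK4 co-expressed with FLAG-tagged CcmK4 to show what efficient mixing looks like. The evidence is qualitative and specific to this pair. If I move to untested paralogs, I will co-express all four tag-position combinations beside such a control, then keep the one giving intact, abundant bait and the strongest partner signal.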